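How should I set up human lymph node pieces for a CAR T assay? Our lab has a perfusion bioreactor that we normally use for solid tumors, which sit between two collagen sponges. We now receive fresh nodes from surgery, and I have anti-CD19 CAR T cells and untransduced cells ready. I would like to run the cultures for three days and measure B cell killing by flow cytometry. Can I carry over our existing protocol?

Change the mount first. Sponges let lymphocytes wash into the medium and give poorer viability, so you would lose targets before treating them.

Leave the sponges out and set four 3 mm cubes in 300 µL of 0.5% agarose, applied at 40 °C. Seat the solid gel between the adaptors, add 10 mL of medium, and pump 3 mL back and forth at 1 mL/min with five-second pauses.

After 24 hours, put CFSE-labeled T cells into the medium, one per tissue B cell. Don't remove the gel. Its pores sound too small, but CAR T cells do get to the tissue and measurably reduce live B cells over the next 48 hours. Expect them to be scarce, around one or two cells in a hundred at best.

At harvest, dissociate two cubes for B cell markers and Annexin V/DAPI, and compare with a matched chamber given untransduced cells. Section the other two, because cytometry also counts T cells stuck outside. Support for this comes from just one lab, so pilot both mounts against fresh tissue.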